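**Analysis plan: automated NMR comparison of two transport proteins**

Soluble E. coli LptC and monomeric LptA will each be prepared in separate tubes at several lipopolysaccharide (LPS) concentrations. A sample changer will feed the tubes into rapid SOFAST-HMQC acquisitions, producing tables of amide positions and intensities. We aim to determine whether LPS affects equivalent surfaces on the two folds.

**Ligand.** The primary analysis will use laboratory-purified smooth O157:H7 LPS, which causes small, interpretable shifts in both proteins at 0.8 mg/mL. Rough LPS is simpler but risks a false negative, even with detergent present. We will attribute no benefit to dispersal or chemistry, since the cause remains open.

**Release of samples.** The queue will run LPS-free references, matched buffer controls and 0.1 mg/mL tubes first. Each higher dose, up to 0.8 mg/mL, will wait until the preceding intensity ratios, I(LPS)/I(no LPS), are confirmed stable. This guards against the extensive signal loss that occurs in some sugar- or membrane-binding proteins. Any such loss will be assigned to a domain only, without assuming that more dilute tubes would resolve a site.

**Affinity.** No Kd will be fitted to total LPS. The smooth form still aggregates, and improved dispersal need not raise its free monomer concentration.

**Decision.** An unresponsive protein will go to an independent binding assay. Otherwise, we will overlay the two structures and compare clusters of shifts exceeding two standard deviations, even if that threshold is only 0.02 ppm.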